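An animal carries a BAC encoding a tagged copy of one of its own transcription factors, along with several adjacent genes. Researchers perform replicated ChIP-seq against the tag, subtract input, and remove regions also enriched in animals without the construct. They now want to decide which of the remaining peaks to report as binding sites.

**Which peaks deserve suspicion?** All those within the BAC's source interval do. Its extra copies map there, and this tiny region can contribute a large share of calls.

**Why might the controls miss them?** Subtraction leaves background differences multiplied by copy number, the likely cause. Untagged animals lack the added DNA, while every tagged replicate has it.

**What should the researchers do?** They should exclude the entire interval, find the motif from other peaks, and restore only independently supported sites, such as distinct summits with strong motif matches that rarely occur nearby by chance.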